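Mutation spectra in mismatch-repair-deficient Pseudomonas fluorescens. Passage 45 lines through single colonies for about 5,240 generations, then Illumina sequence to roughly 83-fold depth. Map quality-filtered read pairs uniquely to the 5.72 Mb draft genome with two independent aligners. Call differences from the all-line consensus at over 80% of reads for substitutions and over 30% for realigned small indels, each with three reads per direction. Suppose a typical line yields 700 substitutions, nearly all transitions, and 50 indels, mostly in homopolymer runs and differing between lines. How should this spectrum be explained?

Before the spectrum is given a biological explanation, the calls must be credible, since sequencing errors and mismapping concentrate in paralogues and simple repeats. For substitutions, an artefact would have to occupy over 80% of about 83 reads, appear on both strands, survive two aligners and distinguish one line from the consensus. Random errors well below 1% per base cannot do that, and systematic mismapping should recur across lines and largely disappear into the consensus. Hundreds of false calls per line would be needed to alter the picture, and only a handful are plausible.

Indels deserve a closer look because their threshold is lower and homopolymers also slip during library amplification. Even so, 30% means about 25 reads, far above the usual stutter in the short runs typical of a bacterial genome. Troublesome long runs would also tend to give calls in many lines, whereas these indels differ between lines. A few may be wrong, but hardly most of the 50.

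Selection could also filter the spectrum, but single-colony bottlenecks allow all except strongly harmful changes to accumulate. It may trim frameshifts in important genes, but it cannot create such an overwhelming excess of transitions.

The spectrum is therefore best explained as replication error left uncorrected by mismatch repair. G·T and A·C mispairs form readily, sometimes escape proofreading and are normally removed efficiently by MutS and MutL. Without repair, they become transitions. Strand slippage in homopolymers produces small loops that proofreading detects poorly and the same system normally repairs, which accounts for the indels. Taking the whole 5.72 Mb as callable, the rates are about 2.3 × 10^-8 substitutions and 1.7 × 10^-9 indels per site per generation, a ratio of 14 to 1. This is the expected signature of mismatch repair deficiency.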